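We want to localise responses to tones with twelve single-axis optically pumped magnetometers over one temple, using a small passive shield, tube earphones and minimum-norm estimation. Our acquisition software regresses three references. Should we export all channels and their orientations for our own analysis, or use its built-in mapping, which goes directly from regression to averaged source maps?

Best answer: The direct route commits you to whatever contamination one cleaning step leaves. Further cleaning may cost signal, but a smaller signal is easier to locate if the contamination has dropped more steeply.

Here that contamination is residual room field, roughly uniform over the temple. It degrades and displaces somatosensory maps from such arrays, and I'd suspect it could misplace your auditory source too.

So export, and try first-order homogeneous field correction. It can halve sensor amplitudes while improving signal-to-noise ratio, so shrinking peaks are no reason to reject it. With bad channels excluded, use the orientations to project the three uniform components out of the regressed data and the lead field, then lower the inversion rank by three. Compare the same trials corrected and uncorrected, keeping the correction if peaks stand further above baseline variation across listeners and localise near auditory cortex.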